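A sensor engineer would naturally assume that a DNA strand giving no signal has failed to bind its target. But in sensors that detect the strand's change of shape, the signal can disappear at one temperature while binding continues, probably because the unbound strand folds differently there. Screen at that temperature, and you discard a working strand.

Now think of a geneticist comparing lifespans of flies in sealed wells, with fresh plates once a week. Some strains die early, probably through accidents with condensed water, while others cope. What looks like faster ageing can be poor tolerance of the housing. The mechanisms differ, but both people have fixed one setting for everybody and then blamed the candidates for the outcome.

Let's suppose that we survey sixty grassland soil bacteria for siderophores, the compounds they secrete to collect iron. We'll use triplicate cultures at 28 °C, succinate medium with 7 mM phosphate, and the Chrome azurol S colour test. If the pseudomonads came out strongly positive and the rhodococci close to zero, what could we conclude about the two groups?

Our isolates stand where the strands and fly strains stood, and the medium is our one temperature, our one housing schedule. We could say which group produces more in that medium. If we called the rhodococci poor producers, we might be writing off our best strains. No analogy tells us who prefers what, but we do know that one Rhodococcus is almost blank on succinate and prolific on glucose.

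Can we just move everyone to glucose, as we'd move all the flies more often? No, because a good Pseudomonas can go negative there. Never reject or rank on one carbon source. Run succinate and 20 mM glucose side by side, with 5 mM benzoate if you can. Our low phosphate protects the colour test but may cut production, so try about 70 mM as well, diluting both supernatant and blank fivefold in water. Then compare the strains at their best titers.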